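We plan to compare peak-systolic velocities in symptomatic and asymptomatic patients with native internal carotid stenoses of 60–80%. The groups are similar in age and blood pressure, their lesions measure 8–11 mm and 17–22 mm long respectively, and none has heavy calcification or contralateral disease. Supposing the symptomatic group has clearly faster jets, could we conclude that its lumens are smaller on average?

Yes, although you are comparing groups on an indirect measure while they differ in something else that may feed it. That produces a false finding when the extra influence favours the group that comes out ahead.

Here the extra influence is length. From about 7 mm, longer carotid lesions can show higher velocities at the same lumen area, for unknown reasons. Laboratories disagree about this, so if the longer group proved faster, you would need to check by modelling velocity against length divided by area.

In the outcome you describe, however, the faster group has the shorter lesions. Any length effect would shrink that gap and could not have created it. Compare the velocities as planned, and report that they indicate tighter stenoses in the symptomatic group.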